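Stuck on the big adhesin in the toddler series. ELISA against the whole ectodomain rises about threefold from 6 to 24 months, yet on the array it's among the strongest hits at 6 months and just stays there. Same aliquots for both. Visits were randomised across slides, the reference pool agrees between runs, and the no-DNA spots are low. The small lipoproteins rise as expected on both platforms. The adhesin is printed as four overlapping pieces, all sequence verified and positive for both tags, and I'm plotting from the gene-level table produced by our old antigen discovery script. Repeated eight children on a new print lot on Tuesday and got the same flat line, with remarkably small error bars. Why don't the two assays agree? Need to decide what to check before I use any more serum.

My bet is that your script reports the brightest fragment per gene, and one adhesin fragment has plateaued or saturated by 6 months, hiding rises in the others. That would explain both the flat line and the tiny error bars. You can check without serum:

- Read how the script collapses fragments, then plot all four separately by age. If the others rise, average all four log signals, keeping the bright one because it may be the strongest real response. Averaging still dampens the rise, so also report them individually.
- Look for raw intensities near 65,535. If they're clipped, rescan at lower gain.

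If the plateau survives rescanning, the spot's antigen may be saturated, or that response has really levelled off. To distinguish these, titrate early and late sera from two children at 4, 16 and 64 times your usual dilution.

If all four stay flat within range, the ELISA probably detects conformational epitopes that the fragments lack. Print the ELISA ectodomain alongside them, and use the ELISA trend meanwhile.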